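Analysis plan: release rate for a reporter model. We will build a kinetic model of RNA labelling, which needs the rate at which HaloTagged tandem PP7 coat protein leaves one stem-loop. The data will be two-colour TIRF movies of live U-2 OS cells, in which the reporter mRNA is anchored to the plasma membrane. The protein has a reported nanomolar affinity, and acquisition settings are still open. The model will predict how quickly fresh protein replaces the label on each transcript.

A rate guessed from affinity, or fitted only to long colocalisations, would make replacement look far too slow. Visits in this system average about 3.6 s, so widely spaced frames miss most of them.

We will label sparsely with about 1 nM JFX-646, take 100 ms exposures, and confirm in a pilot that visits span several frames. After segmenting traces into on and off states, we will calculate the release rate as 1/(mean on-time). Recruitment will be scored separately, and its duration filter will never touch these data.

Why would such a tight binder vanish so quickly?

It mainly dissociates: dwell barely responds to laser power and shortens on a weaker loop. Tracking dropouts could trim some visits. Why the protein lets go so fast is unknown.

We will check that the RNA stays visible, vary power eightfold, and test a roughly tenfold weaker loop. If dwell falls with rising power, we will dim the light and report the rate as an upper bound. If dwell holds steady and the weaker loop shortens it, the rate enters the model as an approximate dissociation rate.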